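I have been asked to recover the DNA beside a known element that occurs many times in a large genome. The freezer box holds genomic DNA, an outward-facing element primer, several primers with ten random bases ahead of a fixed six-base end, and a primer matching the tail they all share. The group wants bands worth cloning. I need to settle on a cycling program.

Counting sites suggests I need nesting, but ignores how rarely these degenerate walkers should prime. A junction needs one such event, while background needs two. My priority is therefore limiting their opportunities.

I will run the element primer with one walker for 20 linear cycles at 72°C, allow just one to three cycles annealing at 55–65°C, dilute 25-fold and reamplify with the tail primer. Discrete bands should be junctions. Since the mechanism is inferred, I will carry single-primer controls through both rounds and cut permissive cycles if the walker alone gives bands.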